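At micromolar doses, a cell-permeable form of the plant hormone abscisic acid still weakly triggers a receptor redesigned for a different chemical. The altered pocket probably retains some grip on its original ligand, so a treatment aimed at the natural receptor sets off both.

Yeast growth tests have a similar difficulty. A potent enzyme can inhibit growth with its gene repressed, and its "dead" mutant can do so when induced, making catalysis look irrelevant. The promoter probably leaks, and the mutant probably works slightly. In each case, the label promises a cleaner shutdown than the tool delivers.

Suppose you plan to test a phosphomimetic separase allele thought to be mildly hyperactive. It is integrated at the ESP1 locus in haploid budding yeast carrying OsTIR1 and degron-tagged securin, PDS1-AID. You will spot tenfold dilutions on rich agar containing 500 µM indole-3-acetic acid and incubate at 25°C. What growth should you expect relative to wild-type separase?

The degron corresponds to the repressed promoter: it gives a low setting, and can leave 10–20% of securin. Because securin helps separase enter the nucleus and become active, treating these cells as nulls suggests that a hyperactive allele will rescue them.

Expect worse growth instead. Unlike the receptor's faint response, this remnant can turn the result around. Deletion delays anaphase, whereas depletion can advance it, probably because enough securin survives to activate separase but not to contain it. You could therefore mislabel a strong allele as weak. Nor is complete removal a useful referee, because pds1Δ can be sick with both kinds.

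1. Confirm that the degron control grows poorly but measurably, adjusting auxin if needed.
2. Spot that control with centromeric wild-type ESP1 and with empty vector, with and without auxin.
3. Include the non-phosphorylatable allele beside your phosphomimetic.
4. Only if extra ESP1 is harmful, score poorer growth as higher activity and improved growth as lower activity.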